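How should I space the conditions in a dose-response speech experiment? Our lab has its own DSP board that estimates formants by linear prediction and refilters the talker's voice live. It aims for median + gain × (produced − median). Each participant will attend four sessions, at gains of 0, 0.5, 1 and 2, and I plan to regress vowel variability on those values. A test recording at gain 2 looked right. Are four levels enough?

First find out which doses those settings deliver, because your lower levels may be bunched together. Estimation and filtering errors matter little beside a doubled deviation, but they can dominate one you have tried to shrink. Your gain 2 test therefore cannot vouch for the low end.

Pilot gain 0 while recording the microphone and headphones. Track both with separate offline software, and average F1 and F2 over 40–60% of the vowel. Convert each to 1200 × log2(F / baseline median), using that talker's offline median for the same vowel and window. Take the Euclidean length of the two values on each trial, then divide mean heard length by mean produced length. That ratio is the talker's dose.

With Audapter, gain 0 can leave roughly half. Your board may differ, and intermediate gains are not well characterized, so measure every level. Confirm that gain 1 gives about 1, and look for mistracking or constant offsets. Space the conditions by measured ratio, and use it in your regression. Your half-variability condition may turn out to need a setting near 0.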